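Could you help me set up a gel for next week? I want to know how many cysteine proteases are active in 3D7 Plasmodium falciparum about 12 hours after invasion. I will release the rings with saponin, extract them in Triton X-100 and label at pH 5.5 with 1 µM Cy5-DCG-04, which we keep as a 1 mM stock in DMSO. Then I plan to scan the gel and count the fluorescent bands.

Incubate the probe in 10 mM NaOH and 10% DMSO for 1 h first: mix 1 µl of stock, 8 µl of water and 1 µl of 100 mM NaOH. Used directly, this ethyl ester labels a number of proteins in ring-stage Triton extracts, and only a few are active cysteine proteases, so your count would be too high. Base treatment makes it more specific. Give half your extract 10 µM ALLN for 30 min, then label both halves with 1 µM treated probe for 1 h. Count only the bands that ALLN removes.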